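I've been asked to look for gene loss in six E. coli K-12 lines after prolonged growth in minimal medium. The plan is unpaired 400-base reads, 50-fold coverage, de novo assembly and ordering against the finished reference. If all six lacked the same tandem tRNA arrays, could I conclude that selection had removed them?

I'd be inferring absence through one shared recovery procedure. Whatever it handles badly will go missing every time, so agreement proves little. Cloning plant transcripts is similar: one primer can make a minor form dominate every replicate, and it takes another primer to expose this.

My equivalent of that primer is assembly, which breaks at repeats longer than a read. I could report parallel evolution in six intact lines.

So no. These drafts normally retain about 46 of K-12's 86 tRNA genes, regardless of extra depth. Contig-breaking arrays tend to go whole, just as if deleted, and most tRNAs in rRNA operons also disappear. I'll process the ancestor identically, compare the gaps with contig ends, and require PCR across each candidate array, followed by sequencing, before calling a deletion.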